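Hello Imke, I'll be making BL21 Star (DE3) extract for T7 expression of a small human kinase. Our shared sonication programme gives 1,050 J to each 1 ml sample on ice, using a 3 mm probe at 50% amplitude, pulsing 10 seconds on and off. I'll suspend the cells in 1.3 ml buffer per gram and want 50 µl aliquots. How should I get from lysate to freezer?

Hello, start one step earlier, because you've inherited an intense setting without seeing what a lesser one gives. Many preparations improve with increasing input and then deteriorate as competing processes take over. People making porous plastic particles meet this when dispersing polymer solution in water: too little gives fine pores, but so does too much, possibly because slow hardening lets the pore former leak away.

Your programme is on the "too much" side for sonication. Copy the usual spin-and-freeze recipe for this strain and you'll sacrifice kinase yield.

Add DTT to 3 mM and clarify for 10 minutes at 12,000 × g and 4°C. Then, at your dose, do a run-off: one hour at 37°C and a second spin before flash-freezing. It recovers activity even with T7, perhaps by clearing interfering material, though recovery may be incomplete. If you can change the programme, choose about 540 J/ml and leave run-off out, which usually works best.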